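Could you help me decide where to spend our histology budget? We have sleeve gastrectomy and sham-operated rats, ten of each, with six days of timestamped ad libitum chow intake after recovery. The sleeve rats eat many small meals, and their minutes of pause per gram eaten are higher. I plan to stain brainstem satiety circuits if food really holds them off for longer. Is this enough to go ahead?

Those small, frequent meals probably land on food left from earlier ones. Your score credits the whole pause, including baseline waiting, to the last few mouthfuls, so it could rise with no change in satiety. I would do the following before ordering antibodies.

First, estimate gut load after every meal. Set it to zero after a long pause, then update it as new load = max(0, √old load − k × gap/2)² + grams eaten, where gap is the time between the meals. Take one emptying constant, k, from whichever value best predicts held-out sham pauses.

Next, fit `pause ~ load * surgery + (1 | rat)` to all complete pauses, treating day and night separately. Compare slopes, which give delay per gram, and predicted pauses at loads both groups reach. Rerun with k halved and increased by half.

Finally, measure emptying directly, because this surgery often accelerates it and a shared k cannot distinguish altered emptying from altered sensitivity. A steeper slope that survives these checks supports your staining plan. If the lines coincide, examine meal termination instead.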